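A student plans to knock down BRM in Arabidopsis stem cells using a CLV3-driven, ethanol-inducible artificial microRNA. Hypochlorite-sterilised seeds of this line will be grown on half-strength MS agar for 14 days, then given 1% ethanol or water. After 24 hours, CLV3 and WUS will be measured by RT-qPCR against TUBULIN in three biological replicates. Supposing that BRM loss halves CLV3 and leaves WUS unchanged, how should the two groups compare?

Ethanol should activate the switch in CLV3-expressing cells, producing the microRNA and lowering BRM there. Because essentially all CLV3 transcript comes from those same cells, surrounding tissue reduces its abundance in the extract but does not dilute its fold change.

One concern is that ethanol, or the activated switch, could alter CLV3 and WUS independently of BRM, which a water control would not reveal. To mimic the result, it would have to lower CLV3 roughly twofold relative to TUBULIN while sparing WUS. A single day at 1% is a mild, ordinary induction, with little time for meristem size to change, and the fungal activator has no expected preference for either gene. An effect that large and selective is unlikely, although an ethanol-treated driver-only line would check it.

The switch can also leak when seedlings on agar become short of oxygen and make their own ethanol. To erase the difference, this would have to deplete BRM substantially in the controls. With shoots growing in air and no ethanol carried over from sterilisation, leakage should be well below full induction, provided the water plates are kept away from ethanol vapour.

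Finally, existing BRM protein and CLV3 transcript must decay. Induction begins within hours, so a response by 24 hours is reasonable, though incomplete depletion could make it somewhat smaller than the full effect.

The ethanol group should therefore show roughly half the CLV3 of the water group, or slightly more if knockdown is incomplete, with WUS about the same in both. With efficient amplification, that means a TUBULIN-normalised Ct about one cycle higher for CLV3 and no appreciable shift for WUS.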